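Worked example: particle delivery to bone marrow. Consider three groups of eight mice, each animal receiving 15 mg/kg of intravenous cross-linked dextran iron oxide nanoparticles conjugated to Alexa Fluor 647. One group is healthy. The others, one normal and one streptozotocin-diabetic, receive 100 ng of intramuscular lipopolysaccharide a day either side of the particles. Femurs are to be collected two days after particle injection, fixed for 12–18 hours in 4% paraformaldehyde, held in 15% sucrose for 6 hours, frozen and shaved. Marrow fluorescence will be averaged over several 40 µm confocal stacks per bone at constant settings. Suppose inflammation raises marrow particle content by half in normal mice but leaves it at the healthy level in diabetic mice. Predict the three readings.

Let's ask what fixing, freezing and confocal imaging rely on. They were developed for soft tissue with labels anchored to protein, and comparing brightness assumes that the label stays put and light travels similarly through each specimen.

First, will our particles stay? Plain dextran fixes poorly, so free material could wash out in fixative or sucrose. After two days, though, most marrow particles should be inside phagocytes, trapped in compartments surrounded by cross-linked protein. The bone stays closed until shaving, and we use no detergent, solvent or decalcifying acid. Losses should be small, and to erase the increase they would need to remove an extra third from the inflamed normal group alone.

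Next, are the optics comparable? Bone scatters strongly, but shaving removes the overlying cortex. Diabetes can increase marrow fat and autofluorescence, yet we are imaging only 40 µm deep in the far red, where background should be small beside this dose of a bright dye. Hiding or inventing a 50% difference is unlikely if we sample matching regions.

Finally, does fluorescence follow particle content? Alexa Fluor 647 tolerates lysosomal acidity and fixation. Quenching by the iron core or neighbouring dyes on a particle is shared across groups, so it should mainly change absolute brightness.

Setting healthy marrow to 1, we therefore predict about 1 for healthy mice, about 1.5 for normal mice given lipopolysaccharide, and about 1 for diabetic mice given lipopolysaccharide. Unsubtracted background would pull the middle value down slightly.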